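A hasty reader assumes that the most accurate interaction predictor finds the most new protein partners. It may simply favour proteins binding themselves, which are much safer bets, and owe its lead to that habit.

Similarly, someone who labels a slightly altered photograph "new" earns credit for discrimination, even if the original never came to mind. Both scores can be raised without the ability they supposedly test.

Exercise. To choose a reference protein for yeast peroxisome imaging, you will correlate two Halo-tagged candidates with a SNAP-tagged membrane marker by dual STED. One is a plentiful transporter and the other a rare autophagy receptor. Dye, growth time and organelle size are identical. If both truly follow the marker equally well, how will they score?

Solution. The candidates are unequal in something else that the statistic rewards, and such contests go to whichever has more. Abundance here matches self-pairing or forgetting above. Expect the transporter to win, probably because chance detection dominates the receptor's profile. The receptor would be wrongly judged a poor follower.

A rare protein's location may be evident in STED although its intensities are unsuitable for correlation. Assign STED and Halo, a denser label than SNAP, to the marker. Measure the receptor as a confocal GFP fusion, treating the transporter identically so that resolutions match. Verify the receptor's signal in a pilot, then report both candidates' intensities with their coefficients.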